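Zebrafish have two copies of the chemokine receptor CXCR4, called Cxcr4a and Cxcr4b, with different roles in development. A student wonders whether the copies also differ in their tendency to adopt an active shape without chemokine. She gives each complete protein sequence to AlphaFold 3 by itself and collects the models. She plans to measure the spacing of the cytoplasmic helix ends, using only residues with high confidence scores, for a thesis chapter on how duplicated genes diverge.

She should first remove the C-terminal tails from both input sequences and predict the receptors again.

**Question 1. Why is measuring only confident residues insufficient?**

The whole chain is predicted together. AlphaFold 3 can tuck a disordered tail into the cavity that normally receives G protein or arrestin, and then arrange the helices around this stand-in. The expected bias is toward opening, however low the tail's pLDDT, and it remains after the tail's coordinates are deleted. Two paralogs could thus look different merely because one tail is inserted more readily.

**Question 2. How should she produce a fair comparison?**

She counts tail insertions in the complete models and compares the widths of occupied and empty cavities. This check matters because the effect is poorly quantified and may vary among receptors. Guided by human CXCR4 structures and declining pLDDT, she cuts both sequences at equivalent positions just past helix 8. She verifies that this helix still forms and that a slightly different endpoint gives similar results. She uses mature N-termini and logs whether they enter the ligand pocket.

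For each paralog at each length, she runs 20 seeds of five models. She measures Cα distances between generic positions 3.50 and 6.36 and between 5.58 and 8.47, along with two spanning the ligand pocket. Each pair becomes a two-dimensional histogram marked with active and inactive chemokine receptor structures.

**Question 3. What may she conclude?**

Opening lost on truncation points to the tail, whereas retained opening might come from N-terminal docking or training bias. A difference between the two truncated ensembles is a hypothesis about the paralogs, to be tested by measuring G protein recruitment without chemokine. She cannot read model fractions as equilibrium populations. If either receptor naturally binds its own tail, her cut also removes real regulation.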